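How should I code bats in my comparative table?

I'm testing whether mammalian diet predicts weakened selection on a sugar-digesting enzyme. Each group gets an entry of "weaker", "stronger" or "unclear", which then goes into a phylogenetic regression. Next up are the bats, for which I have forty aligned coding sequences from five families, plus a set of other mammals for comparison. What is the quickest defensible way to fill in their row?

Test the families separately before deciding that bats get just one row. A RELAX run on all bats fits a single intensity parameter, K. One influential family can make it significantly greater than 1 while another is significantly relaxed. You would then enter "stronger" for the very animals your hypothesis concerns, and the regression could not repair that error.

Settle the groups first, merging related families if any has only a few short branches. Run all bats provisionally, then label one group at a time as test, including its internal branches. Name the same non-bat reference explicitly every time, with the remaining bats unlabelled, and apply a multiple-testing correction.

If the estimates of K agree in direction, one row is reasonable. If they conflict, use separate rows and rerun the combined test without the apparent driver. Enter "weaker" for significant K < 1, "stronger" for significant K > 1, and "unclear" otherwise.

Be especially wary of "stronger" in a group with pseudogenes, and inspect its alignment. Intact sequences still need splitting, though, as relaxation can come before loss.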